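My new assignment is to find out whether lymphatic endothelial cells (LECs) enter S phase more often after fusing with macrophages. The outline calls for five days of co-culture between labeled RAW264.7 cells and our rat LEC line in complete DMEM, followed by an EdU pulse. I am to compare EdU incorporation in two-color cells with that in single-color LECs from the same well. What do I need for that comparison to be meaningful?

I need enough hybrids first. Serum keeps double-positive cells below 2% of LECs, whereas serum-free BSA medium gives around 30%, at least for one rat line. So I will allow overnight attachment in 5% FBS, rinse, and use low-glucose DMEM with 1% BSA for five days.

Macrophages that swallowed LEC debris could contaminate my EdU gate, so I will first compare live counts and images in both media. If BSA gives more two-color cells, mostly multinucleated with intact nuclei and both labels throughout, I will pulse the BSA cultures.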